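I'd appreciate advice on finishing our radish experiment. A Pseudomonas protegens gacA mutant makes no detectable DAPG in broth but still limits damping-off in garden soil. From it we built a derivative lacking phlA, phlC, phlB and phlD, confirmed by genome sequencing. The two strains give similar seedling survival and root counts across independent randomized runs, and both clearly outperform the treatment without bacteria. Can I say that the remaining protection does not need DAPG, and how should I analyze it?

Yes, provided the comparison is precise enough. Unchanged protection can mislead when a mutant lacks only an early enzyme, because the remaining enzymes may finish the product from an intermediate in the soil. Your derivative lacks PhlABC as well as PhlD, so it has lost the machinery that would convert outside phloroglucinol to DAPG. The ordinary knockout comparison answers your question, and you need no further mutant or feeding experiment.

1. Use the pot as the experimental unit. Tabulate seeds sown and healthy seedlings for each pot, along with treatment and run. Seedlings sharing a pot are not independent replicates.

2. State the smallest loss of protection that would matter biologically. Base this margin on practical grounds, without tuning it to the difference you observed.

3. Fit a binomial model with treatment and run as factors, allowing for extra variation among pots. Plot the runs separately to see whether they agree.

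4. Estimate each strain's benefit over the treatment without bacteria. This documents that there was enough disease, and enough protection, for a loss to be visible.

5. Estimate survival with the gacA parent minus survival with the derivative, with a 95% confidence interval. If the upper limit is below your margin, you can exclude a meaningful loss. If it extends beyond the margin, add runs, because a nonsignificant difference alone does not establish similar performance.

6. Compare root counts on a log scale and report that interval too, so readers can see whether the strains colonized comparably.

If the survival interval is narrow enough, write that DAPG production by the inoculant is not required for the protection retained by the gacA mutant on radish in this soil. Keep the claim to that background and those conditions, since the wild type may still benefit from DAPG. You can then move on to other explanations for the protection.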